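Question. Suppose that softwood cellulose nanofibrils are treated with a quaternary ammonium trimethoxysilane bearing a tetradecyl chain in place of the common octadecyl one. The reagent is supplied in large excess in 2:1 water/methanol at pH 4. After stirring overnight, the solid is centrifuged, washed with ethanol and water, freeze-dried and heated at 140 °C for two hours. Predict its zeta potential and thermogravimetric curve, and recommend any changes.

Model answer. The procedure holds a reagent in a slowly reacting state, separates the solid from it, and only then supplies the conditions for bonding. Final coverage in such a process is limited by how much clings on during separation, which may be a tiny fraction of what was added.

The slowly reacting species here is the silanol in mild acid, and the bonding step is the bake at 140 °C. Between them come two solvents that can carry it off. The likeliest result is a negative zeta potential and one main decomposition step near 350 °C, much as for untreated fibrils. An observer might wrongly blame the shorter chain.

This prediction is an extrapolation from the octadecyl compound, which leaves virtually nothing on nanofibrils treated at pH 4 and washed before curing. At pH 8 it gives a lasting positive charge, probably because it has condensed by the time washing begins. A different chain could change retention, so both pH values should be tried.

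For the added condition, hydrolyse the silane at pH 8 for two hours, combine it with the fibrils, readjust the pH and stir for 24 hours at room temperature. Keep the workup identical and include untreated fibrils. If the extrapolation holds, only the pH 8 product should be clearly positive and show extra mass-loss steps. Examine that product by electron microscopy too, because improved retention is likely to come with some aggregates.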